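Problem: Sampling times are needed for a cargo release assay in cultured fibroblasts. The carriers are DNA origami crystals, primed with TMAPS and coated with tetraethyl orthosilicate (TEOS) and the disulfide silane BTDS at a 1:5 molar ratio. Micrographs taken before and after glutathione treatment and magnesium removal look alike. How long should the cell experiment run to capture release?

Most people would extend the time course, but these shells may not open. Even outnumbered fivefold, TEOS can leave a glutathione-resistant network, probably because it reacts first. Coat fresh primed crystals with BTDS replacing all the TEOS. Offset its slower growth by raising dose and time until unreduced crystals survive magnesium-free buffer. Schedule the cell assay once crystals given three hours in fresh 10 mM glutathione fall apart in that buffer. Findings on blends are sparse and vary among labs, so test your original batch alongside.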